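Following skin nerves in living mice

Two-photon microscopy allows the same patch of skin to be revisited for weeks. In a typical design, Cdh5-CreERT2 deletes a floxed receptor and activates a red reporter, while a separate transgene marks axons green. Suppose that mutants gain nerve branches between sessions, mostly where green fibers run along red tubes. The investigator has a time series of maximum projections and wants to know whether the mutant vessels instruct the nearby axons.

A red tube need not be a vessel. The perineurium around nerve bundles expresses VE-cadherin and is recombined by this driver, and in projection an axon inside its sheath resembles an axon beside a capillary. Return to individual optical planes, then stain fixed skin for CD31 and neurofilament. A CD31-negative tube enclosing axons indicates perineurium. Check whether these cells normally express the receptor and lose it on induction.

If they do, no amount of imaging will locate the cause, because receptor loss in the sheath can itself alter branching. The decisive step is to change the driver. Repeat the deletion with Krt19-CreERT, which labels some perineurium and no skin vessels. Compare branch points per labeled nerve with reporter-bearing controls at the same hair cycle stage, and inspect the follicles, which also recombine. Recurrence supports a perineurial role, although sparse deletion makes a negative result inconclusive. Such a role has been little tested across genes. Vascular instruction must be shown with a driver confirmed to spare the sheath. Until then, assign the phenotype to Cdh5-expressing cells.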